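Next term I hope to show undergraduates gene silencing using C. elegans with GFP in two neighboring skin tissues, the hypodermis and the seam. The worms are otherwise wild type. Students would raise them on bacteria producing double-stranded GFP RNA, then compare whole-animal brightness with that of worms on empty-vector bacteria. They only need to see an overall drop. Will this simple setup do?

It will. Tissue boundaries matter when the RNA is made inside the skin. In C. elegans, a GFP hairpin driven by hypodermis-only dpy-7syn1, which lacks native dpy-7's weak activity in dividing seam cells, strongly silences hypodermal GFP while the seam reporter scm::GFP stays bright. Since labs see differing spread, such lines need both tissues inspected, and a retest in import-defective sid-1 worms if the seam dims.

Your worms will eat the RNA, which acts systemically, and your comparison doesn't depend on where it acts. Seed the plates and run the class.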